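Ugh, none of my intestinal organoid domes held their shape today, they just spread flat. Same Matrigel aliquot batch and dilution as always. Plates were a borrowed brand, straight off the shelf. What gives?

It's most likely the plates. Tissue culture treatments differ between brands, and on a more wettable or precoated surface, Matrigel spreads before it can set. If straight off the shelf also means they weren't prewarmed, that adds to it, because warm plastic gels the base of the drop quickly and holds its edge in place.

Go back to your usual brand if you can, and warm the plates at 37 °C for at least an hour, ideally overnight. Keep the plate on a warm block or a flask of warm water in the hood, with the Matrigel on ice. For a 24-well plate, place 30 to 50 µL in the center of each dry well, move it gently to the incubator, and allow 10 to 15 minutes before running warm medium down the wall.

If you're stuck with the borrowed plates, check the sleeve for a coating or enhanced attachment surface, prewarm them, and use three or four 10 µL drops per well, which set faster. Untreated suspension plates also give nicely rounded domes, although these detach more easily during feeding.

To confirm the cause, put cell-free drops of your usual mix on both brands, warm and at room temperature. Spreading only on the borrowed brand means surface, while spreading only on cool plates means temperature. If everything holds, suspect leftover liquid on today's pellet, which dilutes the mix, and remove the last of it with a P20 next time. If nothing sets, thaw a fresh aliquot on ice and keep the final mix at 70% Matrigel or more.

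Today's organoids are probably fine. If the flat layer has gelled and they're still embedded, feed them and look tomorrow. If they're touching the plastic and starting to spread, scrape them up in cold medium with a BSA-rinsed tip, spin at 200 to 300 g for five minutes at 4 °C, and replate in fresh Matrigel.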